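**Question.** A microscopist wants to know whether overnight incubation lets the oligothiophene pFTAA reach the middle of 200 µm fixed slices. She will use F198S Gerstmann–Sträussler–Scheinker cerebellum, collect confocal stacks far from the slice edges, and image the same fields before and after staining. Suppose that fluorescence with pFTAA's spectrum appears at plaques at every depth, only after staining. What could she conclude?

**Model answer.** Autofluorescence is the familiar objection, but the images taken before staining exclude it. A further thought is that a probe may recognise only some forms of its target, as when a peptide antiserum misses a protein bearing a fatty acid. Indeed, in this tissue pFTAA can leave prion protein amyloid cores unlabelled while staining their margins, probably through amyloid-β.

That may well happen in her slices. It misleads, however, only when darkness is read as absence, or brightness is credited to a particular protein. She is asking whether dye arrives, and dye bound to a margin at mid-depth has travelled just as far as dye bound to a core.

She can conclude that pFTAA reaches the middle of these slices overnight, and report that without any additional stain.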